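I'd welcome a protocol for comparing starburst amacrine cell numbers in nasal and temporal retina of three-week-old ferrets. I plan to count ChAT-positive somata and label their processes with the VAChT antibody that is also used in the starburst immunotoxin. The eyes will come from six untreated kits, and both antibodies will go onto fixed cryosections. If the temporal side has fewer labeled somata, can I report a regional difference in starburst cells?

Yes, you can. Trouble with this targeting approach arises when the immunotoxin is injected into a living, developing ferret eye, where it depletes horizontal cells as severely as starburst cells. Your kits are untreated and the antibody first meets the retina after fixation. No living cell takes up a toxin, and no starburst cells are removed for other cells to suffer from their absence. An ordinary staining and counting protocol answers your question.

1. Mark the orientation of each eye at collection, and make an identifying cut so that nasal and temporal sides remain recognizable.

2. Fix the retina for 10 minutes in 4% paraformaldehyde and immerse it in 30% sucrose. Cut 18 μm cryosections along the nasotemporal axis at the level of the optic nerve head.

3. Block for 4 hours in 10% donkey serum with 0.3% Triton X-100.

4. Incubate overnight at 4°C with anti-ChAT at 1:50 and anti-VAChT at its recommended dilution, using primaries from different host species.

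5. Wash, apply secondaries at 1:200 for 2 hours, wash again and mount with DAPI.

6. Image a 1-mm field on each side of the optic nerve head, at equal distances from it, in four to six nonadjacent sections per retina. Keep the acquisition settings constant and code the images.

7. Count ChAT-positive somata containing a nucleus, tallying the inner nuclear layer and ganglion cell layer separately. The two VAChT-positive bands in the inner plexiform layer will orient you.

8. Average the sections to obtain one nasal and one temporal value per kit, in cells per millimeter. Calculate the mean paired difference and its confidence interval across the six animals.

Report a consistently lower temporal count as a lower starburst cell density at the temporal location you sampled.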